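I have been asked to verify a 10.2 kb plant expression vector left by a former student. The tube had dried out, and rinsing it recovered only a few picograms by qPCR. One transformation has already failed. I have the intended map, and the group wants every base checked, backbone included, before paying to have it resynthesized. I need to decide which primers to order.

I should order one inward-facing pair, with 5′ ends about 130 bp apart, and amplify with PrimeSTAR GXL. My instinct says the tiny product will win outright, but this enzyme also makes the full circle plus the overlap, nearly as efficiently as outward primers would. Outward primers would overwrite about 50 bases that I must check, whereas this product carries both sites again internally. I will sequence the 10.3 kb band and call each site from reads running past its primer's 5′ end. Mismatch recovery there is untested, so I will confirm mixed calls independently.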